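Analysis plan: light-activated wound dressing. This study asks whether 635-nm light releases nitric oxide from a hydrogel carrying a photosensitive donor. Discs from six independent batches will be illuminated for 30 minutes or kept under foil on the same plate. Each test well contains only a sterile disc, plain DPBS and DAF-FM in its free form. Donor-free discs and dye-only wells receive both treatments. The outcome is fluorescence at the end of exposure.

The analysis will use the ordinary comparison with shams. Buffer fuel matters when living cells generate the signal, because omitting or swapping their respiratory substrate can erase or reverse a red-light response. These wells contain nothing that respires, so plain DPBS is suitable and no pyruvate arm is needed.

We will subtract the matching donor-free blank, calculate exposed minus sham for each batch, and report the mean difference with its 95% confidence interval. An increase will be read as evidence of light-driven release.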